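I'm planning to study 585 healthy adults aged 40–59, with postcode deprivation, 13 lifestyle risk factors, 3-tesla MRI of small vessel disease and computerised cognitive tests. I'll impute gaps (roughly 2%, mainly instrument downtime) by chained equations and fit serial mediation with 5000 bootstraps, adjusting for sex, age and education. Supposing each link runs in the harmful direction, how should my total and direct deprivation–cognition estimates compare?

In a linear serial mediation model, the total effect equals the direct effect plus three indirect effects: through lifestyle alone, through small vessel disease alone, and through lifestyle followed by small vessel disease. If higher cognitive scores mean better performance and every link is harmful, each indirect product is negative.

Suppose the final comparison were wrong despite well-behaved imputations and stable bootstrap intervals. One step those checks cannot see is the assumption that values are missing at random. If the people with gaps had worse vascular health or cognition than their other data predicted, imputation would make them look too healthy and distort the paths. However, instrument downtime is essentially unrelated to a participant's health, and only about 2% of values are missing. Even if a quarter of the gaps were informative and each were wrong by a full standard deviation, the average would shift by only about 0.005 standard deviations. The slopes would probably move little too, so a reversal is implausible unless the indirect effect is already almost zero.

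Working further back, an unmeasured common cause, such as childhood circumstances, could influence both lifestyle and cognition. Education captures only part of this, and bootstrapping cannot detect the remainder. It could appreciably change how much of the association is truly causal, but it would not alter the arithmetic relating the fitted coefficients.

The total deprivation–cognition estimate should therefore be more negative than the direct estimate, with the direct estimate lying closer to zero by the sum of the indirect effects, provided the models use the same participants, imputations and covariates. The serial component will probably be small, since it multiplies three modest coefficients. The planned analysis is reasonable, and the gap should be judged by the bootstrap interval for the summed indirect effect and reported as consistent with partial mediation.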